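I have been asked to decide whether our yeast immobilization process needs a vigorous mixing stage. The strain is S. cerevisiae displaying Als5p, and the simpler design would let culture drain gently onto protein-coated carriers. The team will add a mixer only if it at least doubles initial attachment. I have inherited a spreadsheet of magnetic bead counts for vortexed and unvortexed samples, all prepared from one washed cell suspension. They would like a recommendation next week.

My answer depends on the denominator. The simpler design uses cells straight from culture, but the spreadsheet's controls were pelleted. Als5p is force-activated, and one spin with gentle resuspension can lift binding by around 70 percent. That could shrink a nearly threefold benefit to less than twofold, and I would reject the mixer wrongly. Above all, I need cells that have never been centrifuged.

I cannot just apply a correction factor, since the effect is poorly mapped across strains and spin settings. Nor can I assume that resting the cells resets them.

1. I will start at least two cultures in synthetic medium containing 50 mM MES, pH 5.5, so that no exchange is needed.
2. I will measure density on throwaway aliquots and make any dilution gently in matching medium.
3. After minimal swirling, I will split each culture three ways. U stays untouched. S gets three minutes at 3,200 × g and gentle resuspension in its own medium. V gets the same, followed by a minute of vortexing at 2,500 rpm.
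4. I will slowly dispense triplicate 1 mL samples, add beads at one per ten cells, and shake for exactly eight minutes at 170 rpm. A long incubation would activate U too.
5. After magnetic capture and one gentle rinse, I will release cells for twenty minutes in 1 M NaOH, remove the beads and convert OD600 with our calibration. The counts will include aggregated cells.
6. I will include empty-vector and amyloid-impaired controls, which should not respond to handling.

V/U is the total inducibility to compare with the team's twofold threshold. S/U tells me how much pelleting contributes, while the old spreadsheet approximates only V/S. If V/U clears the threshold, I will recommend testing the actual mixer against U, because V includes a spin. Any buffer transfer added to my assay must first match U when rehearsed in the culture's own medium.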